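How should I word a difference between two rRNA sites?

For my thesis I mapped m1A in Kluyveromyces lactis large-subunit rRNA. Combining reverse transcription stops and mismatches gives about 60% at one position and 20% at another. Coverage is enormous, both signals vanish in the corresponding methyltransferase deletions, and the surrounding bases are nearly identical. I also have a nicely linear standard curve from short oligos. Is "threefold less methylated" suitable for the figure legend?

No, and even "less methylated" is unsupported. The enzyme can insert the correct T opposite m1A, hiding it at a rate that may differ between nearly identical contexts. Your weaker site could be the more methylated one. Depth cannot fix this, and your oligo slope may not hold in rRNA.

Write "at least 60%" and "at least 20%", assuming equal recovery of stopped and read-through cDNAs. Evidence for unequal detection is limited, so test your pair: run isotope-dilution nucleoside LC-MS on isolated single-site fragments, and compare (m1A/A) × adenosines per fragment.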